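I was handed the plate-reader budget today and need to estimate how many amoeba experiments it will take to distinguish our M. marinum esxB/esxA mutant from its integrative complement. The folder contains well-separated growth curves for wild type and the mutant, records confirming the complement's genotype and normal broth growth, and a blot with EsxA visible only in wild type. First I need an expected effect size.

If I scaled growth to band intensity, I would assume almost no effect and request far too many runs. But growth seems to need less EsxA than a blot can reveal, and this clone is genetically sound. I will provisionally use nearly the whole gap between wild type and mutant, take the variance from our independent runs, and book at least three experiments. Support for that expectation is thin, so I will reserve time for partial rescue and check whether (complement − mutant)/(wild type − mutant), calculated from fold changes, actually approaches one.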